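Acidified-methanol extracts of apple flesh retain thaumatin-like protein, at tens of micromolar beside roughly ten millimolar phenolics. The protein-containing fraction inhibits monoamine oxidase A (MAO-A) at low micromolar concentrations, and inhibits MAO-B, acetylcholinesterase and amyloid aggregation more weakly. Treating the extract as protein-free therefore risks overcrediting polyphenols. Check for protein and separate it before assigning activity.

The protein itself is the likely inhibitor in that fraction, although bound or co-eluting polyphenols could be responsible. Its share of whole-extract activity is unknown. Polyphenol fractions without detectable protein also inhibit these enzymes.

Anyone attributing activity to polyphenols should run a Coomassie gel beside a known amount of protein, where no band makes carry-over on this scale unlikely. If a band appears, assay the same batch before and after protein removal, accounting for phenolic recovery: unchanged activity means protein contributes little, while a drop calls for protease treatment and phenolic analysis of the protein fraction before crediting the protein.

Gel filtration is a workable separation, though not shown to be better than alternatives.

1. Run extract equivalent to 20–35 mg of flesh on reducing 15% SDS-PAGE. Expect a major band near 33 kDa, and use mass spectrometry if you need its identity.

2. Measure protein by Bradford and phenolics by Folin–Ciocalteu, as gallic acid equivalents (GAE). Polyphenols interfere with Bradford, so cross-check against band intensity.

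3. Load 1 mL onto a 120 mL gel-filtration column resolving about 3–70 kDa. Run at 1 mL/min in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl, monitoring at 280 nm. Protein elutes near 0.6 column volumes.

4. Keep collecting, because polyphenols emerge near 0.9 and 1.3 volumes. Release the last pool with 1 mL of 1 M NaOH and neutralise it promptly, since alkali degrades phenolics.

5. Confirm that the polyphenol pools lack the band, and measure GAE recovery.

6. Assay crude extract, each fraction and the recombined polyphenol pools side by side against matched buffer blanks. Report protein potency in protein units and polyphenol potency in GAE, which are different scales.

Expect polyphenol pools to look about twice as potent as crude extract against MAO-A. That figure compares separately run assays, so it is not like-for-like: batch or assay differences could explain it, as could interference among the crude extract's components.

This holds for Annurca flesh extracted with 80% methanol containing 0.18 M HCl, separated on Superdex 75 and tested in cell-free assays. Check other cultivars, fruits and solvents before assuming their extracts are protein-free. Crude extract remains appropriate for reporting whole-extract activity.

By default, run the gel, separate any protein, and credit the remaining activity to the polyphenol-containing fractions.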